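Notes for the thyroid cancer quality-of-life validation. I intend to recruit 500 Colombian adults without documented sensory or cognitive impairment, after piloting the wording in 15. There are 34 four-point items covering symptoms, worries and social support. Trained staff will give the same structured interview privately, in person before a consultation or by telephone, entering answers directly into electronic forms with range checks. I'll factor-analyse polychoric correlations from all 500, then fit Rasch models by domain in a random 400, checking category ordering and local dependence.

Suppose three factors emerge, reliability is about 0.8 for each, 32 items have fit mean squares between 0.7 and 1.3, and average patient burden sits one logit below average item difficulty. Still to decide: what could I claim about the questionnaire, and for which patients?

Rasch methods grew out of ability testing, where items reflect one trait, are given under uniform conditions and suit the candidates' level. Your questionnaire spans several traits, but fitting by domain and checking local dependence addresses that. Symptoms can have separate causes and fail to form a scale, although your factors and fit would suggest that these hang together adequately.

Uniform conditions are worth a thought, because patients might admit worries more readily by telephone. To distort the pooled results materially, particular items would need to shift by roughly half a logit at the same burden. Both of your modes are private, spoken interviews with the same script and trained staff, so I would expect much smaller differences. You can compare item estimates by mode in the data you will already have, but pooling is reasonable.

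Targeting is the other consideration. Patients averaging one logit below the items tend to choose the milder categories. Four-point items spread their thresholds on either side of their average difficulty, so this offset should leave useful information for most patients. It would take a substantial pile-up at the floor to undermine the scales, and reliability near 0.8 argues against that. Precision will nevertheless be poorest among the least affected.

Provided the category and dependence checks are satisfactory, you could claim good initial evidence of structural validity and internal consistency for three separately scored domains, with 32 of 34 items fitting and two needing review. Reliability of 0.8 corresponds to a separation of about two, enough for group comparisons and broad grading of burden. The claim applies to Colombian adults with thyroid cancer like those you recruit, without documented sensory or cognitive impairment, answering by interview, and measurement will be best at moderate to higher burden. A single total score, self-completion and sensitivity to change would each need their own evidence.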